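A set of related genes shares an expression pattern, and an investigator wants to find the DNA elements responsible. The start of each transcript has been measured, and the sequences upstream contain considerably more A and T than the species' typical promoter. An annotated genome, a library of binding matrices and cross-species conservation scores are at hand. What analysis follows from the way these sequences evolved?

Promoters contain chance matches produced by regional composition, together with sites retained by selection. If bases are independent and A and T equally common, a particular word of length w made only of those bases has probability (a/2)^w, where a is the AT fraction. For six bases, raising a from 0.5 to 0.65 makes chance matches about five times as frequent. The same number of functional sites thus becomes a much smaller relative excess.

Discovery compares enormous numbers of patterns, so it can overlook an excess that a direct test would detect. A background with less AT makes those motifs visible, at the price of admitting artifacts and possibly losing GC-rich motifs. Hence discovery needs both backgrounds, and the control for composition must come later.

1. Shared ancestry mimics shared regulation, so eliminate recent duplicates. Extra length adds chance matches, so examine 200 upstream bases before 500.
2. Estimate one background from a few kilobases around the starts and another from the species' entire promoter set. Search identically under each, add word enumeration with a program such as Weeder, and take the union of the candidates. This step matters most.
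3. Strong motifs generate lookalikes, so mask the dominant one and repeat, with equal masking in controls.
4. Locate matches to candidates and library matrices, relaxing thresholds only where proximal peaks grow with few added distant matches.
5. Composition alone should yield similar counts after dinucleotide-preserving shuffling. From 10,000 shuffles, calculate enrichment as observed/mean and p as the share with at least the observed count.
6. Without positional preference, sites divide evenly between equal adjacent windows. For k proximal and m upstream sites, calculate P(X ≥ k), where X is binomial with k + m trials and probability 0.5.
7. Selection slows change, so compare conservation at sites with other promoter bases by a one-sided rank-sum test.

After correcting for motif number, rank candidates passing all three tests highest. Plot the remainder, since narrow peaks and GC gradients can upset step 6. Practical support extends to only one gene family, so trust an empty result only cautiously, and only after recovering any known motifs.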